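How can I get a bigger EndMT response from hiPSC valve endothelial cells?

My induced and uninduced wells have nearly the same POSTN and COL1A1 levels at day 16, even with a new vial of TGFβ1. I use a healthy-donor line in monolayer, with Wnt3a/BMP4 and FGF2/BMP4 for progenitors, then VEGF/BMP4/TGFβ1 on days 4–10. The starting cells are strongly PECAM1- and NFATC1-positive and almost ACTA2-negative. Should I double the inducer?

Look at your uninduced wells before raising the dose, because they may have become mesenchymal too. Stain them at day 16 and run their RNA beside day-10 RNA. Fading PECAM1 and NFATC1 with climbing POSTN, COL1A1, CDH2 or TWIST1 points to drift. The BMP4 and TGFβ1 used for specification are the likely culprits, and being ACTA2-negative at the outset is no guarantee against it.

The fix is to start over with VEGF as the only specification factor. Put day-4 progenitors on Matrigel (100,000 cells/cm²) in E6 with 100 ng/mL VEGF-165, plus 10 µM Y27632 on the first day. Feed every other day, and leave controls at that full VEGF concentration right through day 16. To induce on day 10, swap VEGF for FGF2 (100 ng/mL) and TGFβ1 (50 ng/mL).

You should end up with roughly half the induced cells ACTA2-positive, versus about 15% in controls that still look cobblestoned. Repeat the comparison above on the new batch. This is based on one line, and neither stability nor drift timing is consistent across labs.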